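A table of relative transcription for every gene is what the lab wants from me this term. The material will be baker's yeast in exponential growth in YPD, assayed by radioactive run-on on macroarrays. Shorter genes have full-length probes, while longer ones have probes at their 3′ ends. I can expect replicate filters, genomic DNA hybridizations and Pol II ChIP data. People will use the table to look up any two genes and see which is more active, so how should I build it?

A quick table of run-on divided by genomic DNA would place long genes too low relative to their polymerase occupancy. In this system, run-on signal falls with ORF length more steeply than Pol II ChIP signal, and DNA normalization doesn't remove the difference. I might notice the jump where the probe design changes and patch only that, but I would still have a slope that I can't safely read as biology.

What I need to remove is the gap between the two assays' length curves. Here is my order of work.

First, I'll divide each run-on signal by the genomic DNA signal from the same filter and average the replicates.

Second, I'll take log2 of the run-on and ChIP values and standardize each assay by subtracting its mean and dividing by its standard deviation. I must save the run-on mean, m, and standard deviation, s.

Third, I'll divide the genes by probe design, so that no curve is smoothed across the jump.

Fourth, within each class, I'll fit lowess curves of z-score against ORF length, beginning with a 20% span. I'll call the run-on curve R and the ChIP curve C.

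Fifth, for a gene of length L, I'll compute z′ = z − [R(L) − C(L)], where z is its run-on score.

Sixth, I'll return to the original scale with 2^(s × z′ + m).

The cause of the extra slope is unsettled. Polymerases may move downstream during labeling and skew label toward 3′ ends. Alternatively, long genes may hold a larger share of arrested polymerases, which only ChIP sees, and then my correction would overestimate those genes. I won't cite the final agreement with ChIP as evidence of accuracy, because the subtraction forces it.

I'll make corrected values the table's lookup column and keep the uncorrected values next to them, with an instruction to report both for any conclusion involving length.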